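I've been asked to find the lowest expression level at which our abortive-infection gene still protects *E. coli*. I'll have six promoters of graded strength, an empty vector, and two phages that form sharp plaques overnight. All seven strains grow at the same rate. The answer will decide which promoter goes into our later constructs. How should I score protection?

I'm looking for the point where an effect disappears, so I need to distinguish that from the point where my assay stops seeing it. If the signal is already full at a fraction of normal activity, the first large part of any decline is hidden. I remember this from yeast peroxisomes, where abundant carrier protein keeps cargo arriving despite a transport defect. The mutant's import only looks faulty once the excess is removed.

My instinct would be to count plaques. But a weak promoter might give enough defense to trim each burst of phage, and a trimmed burst probably still builds a plaque. The progeny are the excess here. I'd set the minimum expression too high and reject promoters that work. More plates would just repeat the error.

So, as plating can understate defense, I'll measure multiplication in liquid across the whole series, where protection may show more strongly. I'll add 0.001 to 0.01 phage per cell to density-matched exponential cultures, with a cell-free flask for input. A pilot around three hours should locate a time with at least hundredfold control amplification and no plateau. Then I'll remove cells and titer on the empty-vector strain. With three biological replicates, I'll report the weakest promoter that reproducibly lowers each phage's yield, next to its plating result.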